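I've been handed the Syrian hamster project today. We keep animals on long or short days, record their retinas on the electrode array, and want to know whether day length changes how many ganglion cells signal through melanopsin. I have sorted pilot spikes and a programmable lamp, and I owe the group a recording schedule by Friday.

I can't rely on synaptic blockers alone. With 10 s steps in mice, they expose about one candidate in three, probably mainly M1 cells. So before adding drugs, I'll alternate melanopsin-rich and melanopsin-poor lights, matched for hamster cones and both saturating rods. I'm looking for extra late firing under the rich light without a comparable gain at onset. Then I'll block transmission and retest. Either result earns a putative label, since the tests catch largely different cells. Other labs' experience is mixed, so I should check my counts against stained hamster retinas.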